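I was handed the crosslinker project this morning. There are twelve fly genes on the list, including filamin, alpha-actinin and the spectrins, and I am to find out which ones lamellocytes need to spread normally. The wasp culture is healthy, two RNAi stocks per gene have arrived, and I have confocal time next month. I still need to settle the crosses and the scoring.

These are structural proteins that may be long-lived, and a lamellocyte takes only about two days to form. If I wait for atilla-Gal4 or msnF9-Gal4 to come on, I could be photographing cells that still contain plenty of protein.

I'll order Tep4-Gal4, Bloomington 76750. I think of it as a prohemocyte driver, but it outshines atilla-Gal4 even in lamellocytes. That evidence concerns reporters, so I'll stain for my targets wherever I can. I want signal gone from lamellocytes, preserved in the plasmatocytes around them, and no shift in Atilla or Lifect-GFP.

What proves the assay works? WAVE and Arp2/3 are tempting, but lamellocytes look normal without them. I'll use frl RNAi for its stellate cells, with luciferase as my baseline.

Crosses go at 25°C. I'll take infested third instars only, spread their cells for an hour on glass coated with 0.5 mg/ml concanavalin A, fix, and stain for actin and Atilla. I'll score area, ruffles and 4π × area / perimeter². Falling lamellocyte numbers would send me back to a later driver.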